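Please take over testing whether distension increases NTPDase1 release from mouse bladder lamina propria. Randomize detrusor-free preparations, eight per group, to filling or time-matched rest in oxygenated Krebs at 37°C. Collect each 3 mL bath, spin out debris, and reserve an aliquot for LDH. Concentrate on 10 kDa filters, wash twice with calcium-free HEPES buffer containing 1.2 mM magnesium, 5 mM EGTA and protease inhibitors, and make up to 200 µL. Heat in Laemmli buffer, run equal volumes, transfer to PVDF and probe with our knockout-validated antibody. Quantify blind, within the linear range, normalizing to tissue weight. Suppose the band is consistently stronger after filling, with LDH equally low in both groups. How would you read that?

A stronger band means more NTPDase1 reached the lane, so we should ask what besides release could put it there. The obvious candidate is that stretching tears cells and spills their contents. That should also raise LDH, which we sample before concentration and find equally low in both groups. Substantial rupture is therefore unlikely, and the time-matched controls cover leakage caused by dissection or incubation.

The wash buffer might catch our eye next. NTPDase1 needs calcium or magnesium for catalysis, so EGTA would deserve thought in an activity assay. Here we detect denatured protein with an antibody, which does not require a working enzyme. The chelator also arrives after the tissue is gone, so it cannot provoke release. The protein is far larger than the 10 kDa cutoff, and although some may stick to the filter, both groups receive the same handling.

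What about loading? We collect the whole bath, bring it to a fixed volume and run equal portions, so each lane represents the same fraction of what was released. Tissue weight accounts for preparation size. Loading equal protein could actually hide a real increase if filling releases other proteins too. Knockout validation and the linear range take care of band identity and saturation.

Finally, NTPDase1 is anchored by two membrane spans, and a debris spin leaves small vesicles in suspension. Our band could represent vesicle-bound or cleaved protein, but either counts as release for the question asked.

I would go ahead as planned and read the result as good evidence that distension increases NTPDase1 release from these preparations into the bath on the lamina propria side. I am fairly confident, with little risk that cell rupture or processing explains it. The conclusion concerns the amount of protein released, leaving its activity and route of release open.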